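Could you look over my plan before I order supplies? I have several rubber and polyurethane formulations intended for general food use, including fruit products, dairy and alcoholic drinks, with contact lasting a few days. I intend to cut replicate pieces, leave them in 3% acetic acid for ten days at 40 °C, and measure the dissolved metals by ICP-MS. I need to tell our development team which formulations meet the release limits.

No single liquid reliably draws the most of every metal from elastomers. Acid tends to lead for zinc and aluminium, but 50% ethanol can extract far more nickel or lead, occasionally over a hundredfold for lead. Your plan could therefore approve a failing material.

Add a parallel set of fresh pieces in 50% ethanol for every formulation, with its own blanks, for the full ten days. Element by element, hold the higher of the two results against the limit. Until then, describe dairy and alcoholic uses as untested.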